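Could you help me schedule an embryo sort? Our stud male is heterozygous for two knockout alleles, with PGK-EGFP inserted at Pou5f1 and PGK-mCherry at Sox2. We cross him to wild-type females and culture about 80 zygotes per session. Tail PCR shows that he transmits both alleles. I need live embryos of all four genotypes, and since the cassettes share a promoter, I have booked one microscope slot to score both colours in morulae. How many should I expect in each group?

Move the four-way sort to the late blastocyst stage, around embryonic day 4.5, and validate each colour separately first. A knocked-in PGK reporter can become visible when its host gene turns on strongly, so two cassettes with the same promoter may appear a day or more apart.

1. Assign each reporter a provisional onset from its host's strong zygotic transcription, ignoring maternal stores and trace expression. Use roughly the 8-cell stage for Pou5f1 and the blastocyst stage for Sox2. This step matters most for your booking.

2. Calculate each visible fraction as p = t × d. Here the transmission probability, t, is 0.5. The fraction of carriers detectable, d, starts near zero and approaches one after onset, with dim carriers in between.

3. Combine the green and red fractions, pG and pR. The loci are unlinked, so expect pG(1 − pR) green only, pR(1 − pG) red only, pG × pR with both, and (1 − pG)(1 − pR) dark. For 80 morulae, that predicts about 40 green and 40 dark, with Sox2 carriers hidden in half of each group. After both onsets, expect about 20 per class.

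4. Follow individually cultured embryos beside known noncarriers, then genotype them to measure d at each stage. Choose the earliest stage that separates carriers cleanly, which may come after the first faint signal. Your morula slot could still serve for sorting green.

5. At every final sort, check that about half the embryos show each colour. A shortfall suggests that carriers remain among your controls. Immunostain samples of positive and dark pools for OCT4 and SOX2, but rely on PCR to confirm these heterozygotes, which retain a working allele.

The pilot matters because the evidence is qualitative and limited to two loci, and fluorophore brightness and maturation may also affect timing.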